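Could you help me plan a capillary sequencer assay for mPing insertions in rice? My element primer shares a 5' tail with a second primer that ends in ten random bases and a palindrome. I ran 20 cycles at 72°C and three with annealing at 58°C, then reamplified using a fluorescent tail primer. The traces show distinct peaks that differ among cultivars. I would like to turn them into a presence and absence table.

A quick assessment would write these peaks off as anonymous rice DNA, since the dye labels anything with two tails and potential sites for the random primer far outnumber mPing ends. That would probably discard real insertions.

Your random primer, the walker, contains about a million variants, each too scarce to prime efficiently. An element flank needs it to succeed once, while an unrelated fragment needs two successes. Signal therefore scales as target ends × linear cycles × p, and background as site pairs × p², where p is the chance of walker priming. Even a hundredfold excess of site pairs is overcome when p is well below 1%. Labeling roughly preserves that balance, whatever detector you use.

1. Check that the element primer faces outward, with 26–32 matching bases melting near 65°C or higher. Try at least four walkers separately, preferably with GC-rich six-base palindromes.
2. Use Taq with 30–40 ng DNA, 0.2 µM element primer and 0.3–0.5 µM walker. Include tubes with each primer alone.
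3. Keep your 20 stringent cycles, followed by just one to three at 55–65°C. This count matters most, so never take it above five to raise peak heights.
4. Dilute every tube 25-fold into 0.4 µM labeled tail primer, and run 23–29 two-step cycles, annealing and extending at 70–72°C.
5. Score reproducible peaks as junctions if only the complete reaction gives them. If the walker alone gives peaks, remove permissive cycles before considering nesting. Peaks from the element primer alone suggest inverted copies or mispriming.
6. Clone some unlabeled products, since identical ends prevent direct sequencing with the tail primer. Look for mPing sequence running beyond the primer into rice DNA.

The supporting evidence comes from one maize transposon family, so do not skip that last step. Recovery may also be incomplete, so confirm important absences by locus-specific PCR.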